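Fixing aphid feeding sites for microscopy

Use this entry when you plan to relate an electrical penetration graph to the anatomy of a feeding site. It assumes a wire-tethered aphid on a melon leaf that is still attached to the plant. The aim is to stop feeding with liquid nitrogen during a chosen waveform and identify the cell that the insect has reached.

By report, nitrogen poured on the reverse face leaves stylets embedded more often than nitrogen poured on the aphid. Step 3 therefore matters most.

1. Attach leaf and wire to one holder before recording, so that they turn together.
2. Freeze the nitrogen under vacuum for several minutes, which cools it below its boiling point.
3. With the holder turned so that the aphid hangs underneath, release the vacuum and pour the remelted nitrogen on the upper face within about 15 seconds.
4. Add powdered dry ice to prevent thawing.
5. Retain leaves without aphids, since the body is said to detach commonly even when stylets remain.
6. Excise the leaf and replace its ice with 95% ethanol, for a minimum of two days at −78.5 °C and one at −20 °C. Warm it slowly.
7. Locate stylets on the feeding side, in 95% ethanol, with a transmitted-light stereomicroscope.

Half to two-thirds of attempts reportedly still fail. Schedule at least two to three freezes per required sample, and more for dissection.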